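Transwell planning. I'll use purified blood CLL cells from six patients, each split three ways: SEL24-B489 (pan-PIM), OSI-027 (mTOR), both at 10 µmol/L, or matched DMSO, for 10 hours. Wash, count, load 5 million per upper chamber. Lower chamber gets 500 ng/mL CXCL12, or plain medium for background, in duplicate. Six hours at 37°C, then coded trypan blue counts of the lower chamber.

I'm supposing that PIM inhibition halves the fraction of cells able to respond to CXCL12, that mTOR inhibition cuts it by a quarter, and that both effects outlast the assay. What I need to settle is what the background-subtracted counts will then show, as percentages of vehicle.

Let's check whether the membrane could cap the counts. Assuming a small insert with 5 µm pores, we have roughly 100,000 pores beneath several layers of cells. If 10–20% of vehicle cells migrate, that is five to ten cells per pore in six hours. At roughly five to ten minutes per crossing, each pore could pass 35–70, so we have room to spare.

Does anything run out? CXCL12 is about 60 nM, far more than the cells' receptors can readily consume. The gradient weakens over hours, but similarly in every arm. And even if all the responsive cells finish crossing early, half as many responders still gives half the count.

Could apoptosis mimic inhibition? Death alone would have to remove an extra half or quarter of the cells. Over 16 hours we would expect a smaller loss, and loading equal viable numbers removes part of it. Trypan blue misses early apoptosis, so annexin V on a parallel aliquot would size the remainder, but dying cells would mostly be among the nonresponders we have already supposed.

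We should therefore expect background-subtracted counts of about 50% of vehicle with SEL24-B489 and 75% with OSI-027, subtracting each treatment's own plain-medium count and normalizing within each patient.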